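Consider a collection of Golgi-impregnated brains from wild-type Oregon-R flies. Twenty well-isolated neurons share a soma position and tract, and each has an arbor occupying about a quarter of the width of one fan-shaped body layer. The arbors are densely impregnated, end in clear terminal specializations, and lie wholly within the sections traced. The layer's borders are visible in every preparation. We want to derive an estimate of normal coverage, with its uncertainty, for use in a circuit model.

Begin with how a measured width arises. The neuron grows to some extent, the stain reveals it, and an observer locates its edges. We can therefore write observed coverage as normal coverage, minus any growth lost because of the labeling system, minus any branches missed, plus individual variation and measurement noise.

The growth term matters when cells are labeled through a genetic driver. A split-GAL4 line can apparently truncate its neurons, although the evidence is limited and the cause is untested. Every brain from that line would share the effect, so averaging could not remove it. One would then need to examine known types in the line and confirm the target in another genotype.

Here the animals are wild type, and Golgi impregnation takes place in fixed tissue. No driver was present while the arbors grew, so that term is zero. Dense impregnation, clear terminals and containment within the sections also argue against missed branches. What remains is normal coverage plus scatter, for which the ordinary average is appropriate.

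1. For each neuron, measure arbor width a and layer width L along the same axis in the same preparation.

2. Calculate c = a/L. The ratio cancels uniform tissue shrinkage.

3. If a brain contributes several cells, average their ratios first, so that each of the n brains supplies one independent value.

4. Calculate the mean m and sample standard deviation s of those values. The standard error is s/√n, and the 95% confidence interval is m ± t × s/√n, where t is the two-sided critical value with n − 1 degrees of freedom.

5. Report the strain, stain, cell count and brain count. Use m as the model's coverage and s to describe variation between brains.

Occupying part of a layer is ordinary anatomy for columnar neurons. Coverage of about one quarter can enter the model as measured, with no need for driver comparisons or an alternative version spanning the layer.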